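A parasitologist whose worm cultures give blank agar plates and low endotoxin readings may assume that bacteria are under control. Mycoplasma escapes both tests, because it generally fails to grow on routine agar and lacks the surface molecule that endotoxin assays detect.

Similarly, a biochemist may read an empty blot as lost protein. However, stripping sugars with PNGase F can abolish an antibody's binding while the protein remains, possibly by altering an amino acid in its target. The mechanisms differ, but each test sees only some forms of what is sought.

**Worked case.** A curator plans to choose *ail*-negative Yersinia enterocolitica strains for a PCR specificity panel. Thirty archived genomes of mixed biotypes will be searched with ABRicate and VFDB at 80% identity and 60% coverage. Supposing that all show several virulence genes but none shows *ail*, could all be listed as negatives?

The database entry, like the antibody, recognises a limited range of targets. Hits for other genes say no more about that range than detecting ordinary bacteria says about mycoplasma. Carriers could enter the panel as negatives, making a correct PCR look nonspecific.

Carriage would therefore remain undetermined. This screen can find other genes yet miss every Y. enterocolitica copy of *ail*, probably through divergence from the reference. It still detects the Y. pseudotuberculosis version, so the control must be a known Y. enterocolitica carrier, run with identical settings. The curator should also annotate all thirty assemblies with Bakta and align candidates to same-species *ail* before assigning any strain to the panel.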